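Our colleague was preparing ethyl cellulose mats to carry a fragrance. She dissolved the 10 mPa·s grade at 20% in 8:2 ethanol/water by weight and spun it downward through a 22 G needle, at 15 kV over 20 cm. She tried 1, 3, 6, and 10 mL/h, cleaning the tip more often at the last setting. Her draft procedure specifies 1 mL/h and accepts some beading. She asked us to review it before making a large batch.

Observations like hers arise when solution dries at the needle tip and obstructs the jet. All four settings lie in the range where that happens, so her screen cannot show whether spinning recovers. Much faster feeding probably carries the liquid away before a plug forms, and this formulation can run steadily at 100–150 mL/h.

Before approving the procedure, we would add runs at 30, 60, 100, and 150 mL/h, using a fume hood, a grounded collector, and a pump able to hold the pressure. She should persist through uneven jetting in the middle and expect the cone to recede into the bore at the upper settings. Each ten-minute sample should be vacuum-dried, weighed, and imaged by electron microscopy. Cutting fibers frozen in liquid nitrogen will expose their interiors.

Despite the heavy flow, she can expect distinct, porous microfibers that lack beads and vary less than her present ones. The window may shift between instruments, so she should specify the highest rate that gives this result consistently. She should also check that the weaker mat survives handling.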